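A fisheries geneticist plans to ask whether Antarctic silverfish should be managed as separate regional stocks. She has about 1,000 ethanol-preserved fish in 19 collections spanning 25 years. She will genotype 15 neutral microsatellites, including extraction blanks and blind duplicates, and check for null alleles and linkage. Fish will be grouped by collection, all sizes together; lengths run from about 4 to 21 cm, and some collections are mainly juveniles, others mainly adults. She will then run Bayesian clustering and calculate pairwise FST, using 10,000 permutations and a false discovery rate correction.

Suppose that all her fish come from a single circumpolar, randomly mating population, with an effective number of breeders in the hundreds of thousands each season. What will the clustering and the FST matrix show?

Let's start with one gene pool and ask what could make its collections look different.

The nets and pooling give us different age mixtures, and cohorts can differ if few parents produce them. Here, though, drift per cohort is roughly 1/(2Nb), a few parts per million. Even accumulated over 25 years, that is far below our sampling noise of roughly 0.002 to 0.003 with about 53 fish per collection. We would need effective breeders in the hundreds, or catches dominated by siblings, for this to matter. The stated population gives us no reason to expect either.

Next comes the ethanol. It preserves tissue, but water from the fish dilutes it, and long storage can fragment DNA. Extraction can also carry over inhibitors, and PCR then favours short alleles. Older collections could therefore show false homozygotes. To create structure, dropout would have to be substantial and collection-specific at several loci. Short microsatellite amplicons usually survive ethanol storage well, and trouble on that scale should appear as missing calls, duplicate mismatches and apparent null alleles.

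Shared jars and dissecting tools can also transfer DNA between fish, which extraction blanks would not fully reveal. However, a fish's own tissue overwhelms that trace, and serious mixing would produce extra peaks instead of a convincing regional pattern.

So we expect clustering to support one population, K = 1. If we force more clusters, individuals will have similar fractional memberships with no geographic pattern. We should compare likelihoods directly, since delta K cannot select one cluster. The 171 pairwise FST estimates will scatter around zero, some negative and most within roughly 0.005 of it. About nine may reach an uncorrected P below 0.05, but most likely none will survive the false discovery rate correction. These markers will give her no genetic grounds for separate regional stocks.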